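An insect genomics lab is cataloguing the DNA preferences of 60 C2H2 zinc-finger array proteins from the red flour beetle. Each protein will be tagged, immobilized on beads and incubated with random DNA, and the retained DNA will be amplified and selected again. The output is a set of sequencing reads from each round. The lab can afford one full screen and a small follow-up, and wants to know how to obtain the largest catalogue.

Suppose a target site is retained r times as efficiently as background. After n rounds, its odds in the pool rise by about rⁿ. Only properly folded, available arrays lift r above one. Fluorescence reports the tag and a blot reports chain length, so both can look excellent while r stays near one and no motif emerges.

Active preparations generally select the same sequences whatever their source. The catalogue therefore holds about 60 × p proteins, where p is the chance that a preparation works, and the source should be chosen to maximize p.

For human arrays, p is roughly a half in wheat germ extract, a sixth in native cell lysate and a tenth in bacterial translation. The reason is unsettled, and these values are only a guide for beetles.

Accordingly, express SP6-driven eGFP fusions in coupled wheat germ reactions, capture them with anti-GFP beads, and select in zinc-containing buffer. Check p first by counting replicated motifs from a few matched constructs across sources, including known binders. Spend the follow-up retrying failures in insect lysate.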